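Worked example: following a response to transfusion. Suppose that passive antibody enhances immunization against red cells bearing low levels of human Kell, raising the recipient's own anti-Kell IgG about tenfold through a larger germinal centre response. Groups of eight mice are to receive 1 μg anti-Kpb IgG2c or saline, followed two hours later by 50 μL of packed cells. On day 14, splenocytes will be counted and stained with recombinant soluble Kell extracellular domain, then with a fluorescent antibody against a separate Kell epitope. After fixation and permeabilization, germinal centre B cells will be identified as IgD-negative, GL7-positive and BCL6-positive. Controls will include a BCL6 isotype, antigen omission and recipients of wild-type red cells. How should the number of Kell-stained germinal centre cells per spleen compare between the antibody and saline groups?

The antibody group should have more Kell-stained germinal centre cells per spleen, since its extra IgG comes from a larger germinal centre response. Soluble antigen can wash off low-affinity receptors, so the probe might miss some responding cells. To erase the difference, however, it would have to miss nearly all of them, or far more in the antibody group. By day 14, affinity selection has been running for about a week, and both groups receive the same stain, so an undercount should mainly lower both totals. The expectation holds: counts should be clearly higher with antibody, though not necessarily tenfold, while wild-type cell recipients stay near the antigen-omission background.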